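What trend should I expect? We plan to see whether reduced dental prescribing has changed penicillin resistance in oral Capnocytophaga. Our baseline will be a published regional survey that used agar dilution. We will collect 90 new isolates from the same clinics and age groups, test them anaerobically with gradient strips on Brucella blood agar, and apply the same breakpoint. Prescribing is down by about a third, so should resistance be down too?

Best answer: Notice that your measuring method changes along with the thing you want to study. In any before-and-after comparison, a steady offset between two methods gets added to the real change, and a significance test cannot separate them.

Here the offset probably favours your hypothesis. You could see a fall even if the bacteria are just as resistant as before, and give the prescribing policy credit it hasn't earned. A real rise could also be hidden. Whether resistance has truly fallen can't be predicted from prescribing alone.

The direction comes from experience with these tests, and its cause is unknown. In anaerobically grown Capnocytophaga and fastidious anaerobes, strips tend to give lower penicillin minimum inhibitory concentrations than agar dilution, so treat a strip rate as a probable underestimate. Missing half of the resistance is plausible, but the evidence is too thin to justify doubling your figure.

Put the new isolates through the baseline survey's agar dilution method, with reference strains and the same breakpoint. Above all, include those that the strips call susceptible, since that is where missed resistance would be. Then compare the two agar dilution rates, each with its confidence interval.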